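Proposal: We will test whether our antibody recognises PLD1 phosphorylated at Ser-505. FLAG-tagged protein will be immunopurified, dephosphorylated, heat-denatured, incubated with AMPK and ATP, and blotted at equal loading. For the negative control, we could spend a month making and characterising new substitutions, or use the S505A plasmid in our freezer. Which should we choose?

Review: This control relies on one substitution to remove one property. Such changes often disable something else as well, and mislead when the measurement depends on that second loss. Indeed, S505A reportedly lacks even resting lipase activity, so activation experiments call for S505Q, which retains it. At an untested site, they call for both replacements, with resting activity deciding between them.

Your alanine protein may well be inactive, but after heating, the wild type will be too. Lipase activity cannot affect which lane the antibody binds. Use the frozen plasmid. A specific antibody should give an AMPK-dependent band with wild type and none with S505A.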